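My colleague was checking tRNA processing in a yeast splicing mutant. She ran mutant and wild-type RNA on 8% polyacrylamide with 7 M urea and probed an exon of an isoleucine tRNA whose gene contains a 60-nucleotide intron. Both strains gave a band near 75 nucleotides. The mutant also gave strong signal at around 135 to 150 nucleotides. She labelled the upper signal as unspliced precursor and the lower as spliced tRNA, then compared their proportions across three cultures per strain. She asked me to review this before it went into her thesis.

These bands arise because the gene is transcribed with its intron and with short extensions at both ends. Processing removes all of these. When splicing is slow, molecules that retain the intron accumulate, and an exon probe detects them along with the finished tRNA. The gel then separates them mainly by length.

That last step becomes unreliable when two tRNA forms differ by only a few nucleotides. In starved Trypanosoma brucei, for instance, threonine tRNA missing its CCA tail runs just above the intact form on this type of gel and can pass for a precursor. A tight doublet of that kind needs a direct test of the 3′ ends.

Her species differ by at least 60 nucleotides, making the precursor nearly twice as long. Small mobility anomalies cannot exchange bands that far apart, and the upper signal lies where the gene's structure predicts. Her reading is right, and a tail assay would add nothing to it.

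The analysis can proceed as she began it.

1. Estimate sizes from the RNA ladder, and report them as approximate.
2. Use an exposure in which no band is saturated.
3. Draw one box around the entire precursor region, so that unspliced molecules count whether or not their extensions have been removed. Draw a second around the spliced band.
4. Subtract local background from both boxes.
5. Calculate precursor/(precursor + spliced) for each lane. Because this ratio is taken within a lane, modest loading differences cancel.
6. Show the three values for each strain with their mean, and compare mutant with wild type.

The legend should describe the ratio as a share of hybridization signal, since the probe may bind precursor and fully modified tRNA with different efficiencies. With that wording, the figure can go into the thesis with her band labels unchanged.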